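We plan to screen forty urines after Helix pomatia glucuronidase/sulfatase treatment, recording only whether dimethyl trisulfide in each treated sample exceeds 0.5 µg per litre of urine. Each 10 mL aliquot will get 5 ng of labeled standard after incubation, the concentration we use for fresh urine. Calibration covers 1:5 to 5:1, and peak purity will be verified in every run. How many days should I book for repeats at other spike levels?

Coelution could give false positives, but your purity checks address that. What catches my eye is a spike carried over from untreated to treated material, since processing a mixture can produce far more of a compound than its structure suggests. This treatment lifts dimethyl trisulfide roughly sixteenfold although it has no conjugation site, and nobody knows how. Anyone needing concentrations must size the spike for that rise.

The harm, however, comes from having to put a number on an over-range sample, and you won't have to. Your spike equals your cutoff, so the decision falls at 1:1, in the middle of the curve. A sample beyond 5:1 is poorly quantified but plainly above the cutoff.

Book no days for respiking. Keep the 5 ng, and score over-range samples as exceeding 0.5 µg/L.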